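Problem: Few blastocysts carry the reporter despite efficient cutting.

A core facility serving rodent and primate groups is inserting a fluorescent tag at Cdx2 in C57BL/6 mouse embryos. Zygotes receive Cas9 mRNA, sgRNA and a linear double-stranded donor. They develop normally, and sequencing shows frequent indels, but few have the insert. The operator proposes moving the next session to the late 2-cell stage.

Delaying injection is a concern in cynomolgus embryos, where zygotes appear to give the most knock-ins and cleavage stages far fewer. These embryos are mice, so go ahead with the proposal. Late 2-cell injection typically gives around twice the zygote rate, possibly because that stage combines a long G2 phase with open chromatin.

1. Schedule injection for 45–48 hours after hCG, and select healthy embryos with two intact blastomeres.
2. Prepare Cas9 mRNA at 100 ng/µl, sgRNA at 50 ng/µl and donor at 100 ng/µl. Check that the homology arms are roughly 800 bases long. Keep the present sgRNA, since the indels show that it cuts.
3. Add CasRx mRNA at 100 ng/µl and three or four guides against Polq transcripts at 50 ng/µl each. This suppresses microhomology-mediated end joining, which competes with repair from the donor. Expect roughly a doubling on average, although some loci respond little.
4. Do not substitute siRNA, which may leave Polq unchanged. Knocking down Ku70 or Rad52 is unreliable, and suppressing all three genes harms development.
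5. Divide each collection between Polq guides and control guides. Inject both blastomeres of each embryo, and culture the groups to blastocysts under the same conditions.
6. Set aside a few embryos from each group for quantitative RT-PCR to confirm that the transcript has fallen.
7. Score positive blastocysts per injected embryo placed in culture, so that embryos lost to toxicity count against the treatment. Compare within collections over at least three rounds.
8. Sequence both insertion junctions, because fluorescence alone does not establish correct integration.

Keep the knockdown if it improves the yield of correctly tagged blastocysts. Its genomic safety has had only limited assessment, so characterize any founders carefully before establishing a line.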